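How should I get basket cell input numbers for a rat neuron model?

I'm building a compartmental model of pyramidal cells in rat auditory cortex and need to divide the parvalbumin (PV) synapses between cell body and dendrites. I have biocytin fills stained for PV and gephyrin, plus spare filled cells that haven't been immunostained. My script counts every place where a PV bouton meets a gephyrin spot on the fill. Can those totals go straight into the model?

Best answer: Stain your spare cells for GABA-A receptor α1, along with PV and VGAT, and let the receptor define the postsynaptic side. Accept a PV bouton if it contains VGAT, touches the fill, and lies within about 0.15 µm, edge to edge in 3D, of an α1 punctum on that cell's surface.

Your current script risks giving the model too little somatic inhibition. In mouse neocortex, something like a fifth to a third of PV synapses on cell bodies show no gephyrin, whereas only around a tenth on dendrites lack it. The ones you keep also tend to have larger boutons.

Those figures rest on limited mouse evidence, so don't use them as corrections for rat. Identify some synapses independently of the postsynaptic stain, ideally by correlative electron microscopy, and find what fraction your rule detects on somata and on dendrites separately. Shift the receptor channel to estimate chance hits. For each compartment, enter (count − chance hits)/detection rate into the model.

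This check also tests α1, whose completeness isn't established. If it covers your synapses poorly, try γ2.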